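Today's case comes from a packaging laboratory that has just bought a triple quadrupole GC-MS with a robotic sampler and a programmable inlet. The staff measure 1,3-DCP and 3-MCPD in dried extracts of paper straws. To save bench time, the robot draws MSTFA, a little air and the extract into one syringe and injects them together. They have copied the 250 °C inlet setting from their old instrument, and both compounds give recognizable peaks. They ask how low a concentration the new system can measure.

MSTFA boils near 130 °C, and your peaks depend on what it does during its brief stay in the liner. At 250 °C, it is probably swept out before the reaction finishes. No detector can recover a derivative that never formed.

So choose the temperature to keep the reagent there. With a constant inlet, begin at 100 °C and 60 seconds splitless. Much colder, and reaction and transfer both suffer. Even at the optimum, expect less than half the possible signal.

This laboratory can do better by starting at 60 °C, ramping at 2 °C/s to 250 °C and staying splitless for 120 seconds. Expect roughly half the full response for 3-MCPD and most of it for 1,3-DCP.

Now, the mechanism is inferred, and laboratories report mixed results, so test this on your own instrument. Heat equal volumes of standard and MSTFA in an unpierced vial at 70 °C for an hour. Divide each setting's raw peak area by that reference area, correcting for amount injected. Then calibrate with labeled analogues and confirm your limit with matrix spikes.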